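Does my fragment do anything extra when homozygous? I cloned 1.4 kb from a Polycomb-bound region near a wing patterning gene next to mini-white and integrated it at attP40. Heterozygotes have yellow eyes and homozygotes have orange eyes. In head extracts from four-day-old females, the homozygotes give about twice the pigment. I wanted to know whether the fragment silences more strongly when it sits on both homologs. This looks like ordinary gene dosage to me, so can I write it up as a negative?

Mini-white with no fragment attached can give far more than twice the pigment in homozygotes, by an amount that depends on the landing site. If your vector would rise eightfold by itself, a mere doubling means that something is holding it back. You therefore cannot yet rule out pairing-sensitive silencing (PSS). Evidence on the size of the excess is limited, so measure it for your own vector.

1. Integrate the identical reporter, without your fragment, at attP40.
2. Collect heterozygotes and homozygotes of both lines, matched for age and sex. Make replicate extracts of 30 to 50 heads each so that pale genotypes are measurable.
3. Divide control pigment by test pigment for each zygosity. This repression index is above 1 for repression and below 1 for activation.
4. Calculate **PSS score = (test heterozygote / test homozygote) / (control heterozygote / control homozygote)**, propagating the uncertainty of all four values.

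A score near 1 means little or no PSS, and one clearly above 1 indicates PSS. Your line would score 1 against a control that doubles, but 4 against one that rises eightfold. Show the four pigment values and both indices too, since either zygosity can move the score, and be wary of readings near background.

If you find silencing, cross both lines into a Polycomb mutant background, where only the test line should darken. Include transgene homozygotes, because heterozygotes may not respond.

Before generalizing, repeat at several sites, each with its own empty reporter. A real element can be strong at one site and show nothing at another. Even then, you are describing a reporter in the adult eye, which does not establish what happens at the wing gene.

Until you have the control, report your pigment values and call PSS undetermined.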